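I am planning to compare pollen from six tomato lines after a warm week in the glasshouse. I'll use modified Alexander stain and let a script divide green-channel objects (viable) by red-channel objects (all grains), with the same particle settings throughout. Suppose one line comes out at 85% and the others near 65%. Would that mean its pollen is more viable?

I couldn't say yet. In grapevine, small fuchsin-stained blobs can register only in green, raising the ratio whenever they're counted. I need to check whether tomato has them too, since a shared low size cutoff could let them in. I'll keep the red minimum area low enough for aborted grains and move the green minimum to just under my smallest viable grain. Then I'll inspect what disappears and compare both versions with hand counts in each line, including any blob-heavy images. I'll accept the lead if the hand counts support it.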